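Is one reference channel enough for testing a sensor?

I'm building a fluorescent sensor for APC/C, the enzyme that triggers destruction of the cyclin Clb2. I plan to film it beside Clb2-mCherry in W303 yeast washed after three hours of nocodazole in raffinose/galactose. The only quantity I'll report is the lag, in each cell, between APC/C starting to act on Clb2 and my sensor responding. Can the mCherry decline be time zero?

Yes. Trouble arises when Clb2 loss is taken to mean that chromosomes have reattached. In W303 after this treatment, over half of the complete degraders start while the checkpoint protein Mad2 is still in foci, so a claim about attachment needs Mad2 imaging too.

Your lag concerns only APC/C activity, which falling Clb2 reports whether the chromosomes are attached or not. Subtract background, smooth each trace and count arrested or partly degrading cells separately. Then set time zero at the start of the sustained decline and measure your lag as planned.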